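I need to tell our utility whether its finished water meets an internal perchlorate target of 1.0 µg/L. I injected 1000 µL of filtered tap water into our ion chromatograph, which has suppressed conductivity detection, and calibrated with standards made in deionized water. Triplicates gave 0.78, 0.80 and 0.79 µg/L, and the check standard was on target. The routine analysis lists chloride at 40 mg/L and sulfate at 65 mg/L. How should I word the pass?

In large injections, ordinary tap-water anions form a tail that can make perchlorate near 1 µg/L read 30–50% low, however tight the replicates. Your 0.79 could mean 1.1–1.6 µg/L, so report a probable exceedance awaiting confirmation.

Laboratories' findings vary, so measure your own loss. Spike similar perchlorate-free water at 1.0 µg/L, inject 1000 µL, and divide its response by that of an equal deionized-water standard. Divide 0.79 by this recovery. Keep the spike low, because losses grow as concentration falls and injection volume rises. Confirm by matrix-matched calibration or mass spectrometry.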